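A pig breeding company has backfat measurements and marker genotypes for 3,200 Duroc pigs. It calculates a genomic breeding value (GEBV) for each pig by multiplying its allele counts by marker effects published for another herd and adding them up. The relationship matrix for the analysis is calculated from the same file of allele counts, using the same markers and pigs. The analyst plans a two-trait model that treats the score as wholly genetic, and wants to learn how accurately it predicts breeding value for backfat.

Question 1. Begin by checking whether the score can vary in any way that the relationship matrix cannot describe. Can it here?

Answer. It cannot. With centred allele counts Z and marker effects b, the centred scores are Zb, and the relationship matrix K is proportional to ZZ′. The genetic term can therefore reproduce every score exactly. Even a miscalled genotype enters both in the same way. Trouble arises when relationships come from a recorded pedigree, because genotyping, imputation and parentage errors then create variation that does not follow the matrix. That situation requires an estimated GEBV residual variance, plus a residual covariance when animals have both observations. With one genotype file behind both score and matrix, the analyst can proceed as planned.

Question 2. How should the model be fitted?

Answer. Confirm that no records come from pigs used to train the equation. Model backfat as fixed effects, such as sex and batch, + animal + residual, and GEBV as mean + animal + residual. Give the animal effects covariance G ⊗ K, where G is an unstructured 2 × 2 matrix. Fix the GEBV residual variance at a tiny positive value for numerical stability, and leave out the residual covariance. Estimate G and the backfat residual variance by REML, starting from single-trait variances and a small genetic covariance. Freeing the GEBV residual would add nothing, as it should simply run to zero.

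Question 3. What should the company be told?

Answer. Report the genetic correlation, cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for backfat and GEBV. Give its standard error, and explain that GEBV heritability was fixed at one by construction. The result measures accuracy for the genetic variation captured by these markers. If it is low, the equation may transfer poorly to this herd, but the residual constraint is not the reason.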